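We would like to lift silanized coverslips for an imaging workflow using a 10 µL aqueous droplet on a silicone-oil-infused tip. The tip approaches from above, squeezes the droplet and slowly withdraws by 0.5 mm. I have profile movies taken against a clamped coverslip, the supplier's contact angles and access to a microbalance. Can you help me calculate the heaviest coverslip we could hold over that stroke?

Most people would first put the supplier's receding angle into a bridge model, or assume that stray oil makes the coverslip slippery. Either choice can give the wrong load. Oil can spread over the droplet and form a ridge that pins on the glass. The tip end then does nearly all the sliding, while the glass angle keeps falling during withdrawal, covering perhaps twice its dry range without reaching a plateau.

1. Test the coating. Grow and shrink a sessile drop before and after oil reaches it, and look for a widened angle range. Estimate the oil's own angle too, since chemical similarity does not guarantee a continuous film.
2. Run the tip with dyed oil to confirm transfer. The ridge may be too small to see.
3. Extract angle and radius at both ends throughout squeezing and withdrawal. A nearly constant glass radius with a sloping angle loop indicates pinning. Use that measured loop from here on, as it is the main correction.
4. Measure γ on an oil-cloaked pendant drop. It may be around a quarter below the clean value.
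5. At each height, calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the contact radius, angle and signed principal curvature radii at the glass. Negative values mean attraction.
6. If you simulate the shape, put small ridges at both ends. Solve γ cos θ = γog cos θog − γod cos θod for θod at each height, where og is oil–gas, od is oil–drop, and both oil angles are measured through the oil. Setting them to zero assumes complete lubrication.
7. Check F on the microbalance with the tip on top, because that orientation increases force hysteresis.
8. Divide the greatest attraction during withdrawal by g to get the limiting mass, and leave a safety margin.

The evidence comes from one coating, liquid and oil at slow speeds, and the ridge itself is inferred. Repeat the balance check if you move faster or change coverslips.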